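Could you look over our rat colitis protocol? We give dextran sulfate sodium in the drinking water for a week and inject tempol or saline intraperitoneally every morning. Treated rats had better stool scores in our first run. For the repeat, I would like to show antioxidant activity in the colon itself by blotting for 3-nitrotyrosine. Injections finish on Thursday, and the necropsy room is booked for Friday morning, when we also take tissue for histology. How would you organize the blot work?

Change the gap between injection and necropsy first. Tempol is short-acting, and Friday's tissue could look untreated even if every dose worked. In inflamed mouse skin, nitrotyrosine drops within 30 minutes of an injection and is back at diseased levels a day later, despite improving pathology. That timing may not carry over to rat colon, so find your own window.

1. Pilot three collection times after a dose: early, intermediate and just before the next dose would be due. Thirty minutes, 4 hours and 24 hours are reasonable choices. Include colitic rats given saline at each time, along with healthy controls.
2. For the main run, use the interval that shows the clearest suppression. Give an additional injection on Friday at that interval before euthanasia, recording clinical scores beforehand. If a fresh dose could disturb other measurements, collect a separate blot cohort after Thursday's injection.
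3. Put saline animals on the identical schedule and match their exposure to dextran sulfate sodium. Space the injections by the time one dissection takes, so that every rat waits equally long.
4. Take the same colon segment from each rat, flush it quickly with cold buffer and snap-freeze it at once.
5. Keep tempol and saline groups at 24 hours if you want to test whether the effect lasts.
6. Extract in 2% SDS with protease inhibitors and run about 50 µg of protein. Normalize the entire nitrotyrosine lane to a loading control that stays stable in colitis.
7. Verify that colitis raises the signal above healthy levels. Only then compare tempol with saline within each collection time.

State the interval alongside every result. An early decrease that has vanished by the next morning means that tempol suppressed nitration temporarily. Your original schedule could not distinguish that outcome from no action at all.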